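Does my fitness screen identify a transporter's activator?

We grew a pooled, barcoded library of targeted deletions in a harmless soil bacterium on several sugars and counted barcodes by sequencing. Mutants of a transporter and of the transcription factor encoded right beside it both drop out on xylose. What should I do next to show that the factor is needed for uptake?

Most people would first retest the mutant on its own, but it would fail again if its deletion had simply damaged the neighboring transporter. Start by placing the construction primers' homology arms on the parent genome. Compare the DNA between them with current annotation on both strands, including the transporter's promoter and ribosome binding site. If the deletion reaches that gene or its control region, the fitness defect cannot demonstrate regulation. Make a narrower deletion within the factor's gene, preserve the intergenic region, sequence the junctions, and then test growth and uptake.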